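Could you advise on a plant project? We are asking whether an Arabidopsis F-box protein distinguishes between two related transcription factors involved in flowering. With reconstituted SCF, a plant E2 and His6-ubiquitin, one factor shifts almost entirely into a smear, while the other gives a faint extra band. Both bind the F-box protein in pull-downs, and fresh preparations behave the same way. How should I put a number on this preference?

Measure it with untagged ubiquitin. A ligase can transfer His6-ubiquitin readily to one target and poorly to another that is otherwise an excellent substrate. Fresh protein preparations would simply reproduce that distortion.

Set up four reactions, pairing each factor with each form of ubiquitin at 75 µM. Hold the enzymes and buffer constant, and add matching controls lacking SCF. Sample at 0, 2, 5, 15, 45 and 90 minutes, then probe for the factors themselves.

From unsaturated exposures, divide the unmodified band by its starting intensity and subtract the result from one. Take the early slope and subtract the control slope. Your preference is the ratio of those corrected rates with untagged ubiquitin.

Should only the faint factor speed up, the tag skewed your first comparison. Should both speed up alike, suspect the tagged reagent generally. If neither does, check folding, priming modifications and another E2 before claiming specificity.

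Support for this effect is slim and may not extend to your plant ligase, but these four reactions will tell you.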